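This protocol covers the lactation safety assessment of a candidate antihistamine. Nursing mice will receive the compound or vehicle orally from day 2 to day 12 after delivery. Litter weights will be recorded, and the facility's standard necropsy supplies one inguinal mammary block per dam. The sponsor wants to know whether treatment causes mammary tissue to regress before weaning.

Oral dosing exposes all five gland pairs, yet the standard block represents only #4. Normal markers there can coexist with involution in thoracic #3. Whether drugs produce this pattern is untested here, so we will examine both.

After inspecting every pair and noting teat use, we will process #3 and #4 separately from each dam. Treatment will be compared with vehicle at each position. Depleted alveoli with elevated pSTAT3 and cleaved caspase-3 and diminished pSTAT5 at either will count as regression. A negative #4 alone will not support a safety claim.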